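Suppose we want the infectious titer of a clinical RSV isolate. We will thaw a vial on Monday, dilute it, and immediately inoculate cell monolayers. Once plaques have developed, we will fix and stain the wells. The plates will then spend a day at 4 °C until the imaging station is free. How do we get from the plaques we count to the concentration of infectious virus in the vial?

Most people would divide the count by the amount of stock plated, and that is right here. Each plaque starts from one infectious unit, so count = titer × volume × dilution.

Refrigeration distorts this estimate when a cold-sensitive isolate waits in suspension before meeting cells, since a day at 4 °C removes essentially all its infectivity. These plates enter the refrigerator already fixed and stained, with every plaque in place.

Refrigerate them as planned, and report PFU/mL = count/(mL plated × dilution), entering a thousandfold dilution as 0.001.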